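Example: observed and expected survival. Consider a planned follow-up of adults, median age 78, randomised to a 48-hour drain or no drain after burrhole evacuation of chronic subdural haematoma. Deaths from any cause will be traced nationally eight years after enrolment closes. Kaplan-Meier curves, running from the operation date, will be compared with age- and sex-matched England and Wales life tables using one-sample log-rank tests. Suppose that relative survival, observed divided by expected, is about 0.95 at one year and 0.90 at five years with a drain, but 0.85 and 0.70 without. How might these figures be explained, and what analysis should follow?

Relative survival below one means more deaths than expected in people of the same age and sex. With a drain, the figures imply an excess hazard of roughly 0.05 in the first year and 0.014 per year over the next four. Without one, the corresponding values are about 0.16 and 0.05. Among one-year survivors, relative survival to five years is about 0.95 versus 0.82, so the gap continues to widen after the postoperative period.

One concern is that life tables do not match for frailty. Chronic subdural haematoma often accompanies falls, brain atrophy and anticoagulation, while trial entry may exclude the sickest patients. These influences could readily account for much of the drain group's modest shortfall, so excess deaths cannot all be attributed to the haematoma. They are much less able to explain the difference between arms, since randomisation would have had to leave a substantial imbalance in prognosis.

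A second concern is reading two one-sample tests as a treatment comparison. A significant deficit in one arm and a nonsignificant deficit in the other would not establish that the arms differ. If expected five-year survival is roughly 70%, observed survival would be about 63% versus 49%. That is clinically large, but its precision depends on enrolment and needs a direct test.

The likeliest explanation is a real survival benefit from drainage, plausibly through fewer recurrences and reoperations and less lasting disability, on top of some underlying excess mortality in both arms. The next analysis should compare arms by intention to treat, using a two-sample log-rank test and a Cox model adjusted for baseline prognostic factors, with absolute survival differences or restricted mean survival. An excess-hazard model, with expected rates updated for attained age and calendar year, can then separate the first year from later follow-up. Recurrence, functional status and causes of death would help explore the mechanism, although the later comparison involves selected survivors.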